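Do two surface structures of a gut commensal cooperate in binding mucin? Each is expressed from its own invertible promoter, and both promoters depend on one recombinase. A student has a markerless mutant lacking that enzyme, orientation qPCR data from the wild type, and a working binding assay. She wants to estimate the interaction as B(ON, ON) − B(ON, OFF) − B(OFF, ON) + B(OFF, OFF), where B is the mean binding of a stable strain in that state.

Make the four strains by returning the recombinase to the mutant on a replicating plasmid and then curing it. The reason follows from how mutants inherit their states.

Let a and b be the wild-type ON fractions. With independent switches, the four frequencies are ab, a(1 − b), (1 − a)b and (1 − a)(1 − b). Deletion simply samples this distribution. The chance that n independent deletants all miss a state of frequency p is (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p), roughly 3/p.

Suppose a were 0.02 and b were 0.1. Finding the double-ON strain would take about 1,500 deletants, and more if they were related. Without it, the interaction cannot be calculated. Unless her qPCR shows balanced orientations, she needs to raise p. Plasmid-borne recombinase can do so by removing the bias, and at p = 0.1 about 30 clones suffice.

Each step follows from this argument. Switching must restart reversibly, so clone the gene with a working promoter into a nonintegrating shuttle plasmid, introduce it, and select. The distribution must actually shift, so compare orientation PCR with parent and wild type, passaging or tuning expression until each orientation is abundant. With only one recombinase as precedent, this cannot be assumed.

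Switching must then stop, so passage several cultures without antibiotic and patch for sensitive colonies. Type both promoters, recalculate n from the first batch, and restreak several independent isolates per state. Confirm loss of plasmid and gene by PCR, and stability after passage, which a second recombinase would undermine. Use allelic exchange if curing fails or a state stays missing.

Finally, each term must mean what its label says. Sequence the switches for repeat differences and measure both transcripts in every state, because apparent cooperation could reflect one locus boosting the other's expression. Check aggregation before normalizing binding to optical density.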